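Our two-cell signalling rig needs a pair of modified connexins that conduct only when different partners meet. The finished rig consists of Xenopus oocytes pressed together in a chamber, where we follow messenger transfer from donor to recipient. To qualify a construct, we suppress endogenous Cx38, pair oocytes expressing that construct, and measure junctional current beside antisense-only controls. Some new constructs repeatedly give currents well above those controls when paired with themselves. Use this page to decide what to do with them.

The finished rig is built from oocytes, so the qualifying test already uses the intended host. Oocyte self-coupling can mislead when a protein is destined for mammalian cells, where it may be undetectable. No such change of host occurs here, and the usual rejection rule applies.

1. Check that the antisense-only controls came from the same batch, because residual native coupling varies between frogs.

2. Calculate junctional conductance as junctional current divided by the voltage difference between the cells. This puts constructs and controls on a common scale.

3. Reject or redesign constructs whose self-conductance reproducibly exceeds background at the working RNA dose. They would connect donors to donors, or recipients to recipients, in the chamber.

4. Proceed without a mammalian screen, since a negative there would not remove a current present in the rig's own cells.

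5. Test each replacement against itself and its partner in oocytes. Accept a pair when the mixed combination conducts and both self-pairings remain at background. The mixed current shows that the proteins are functional.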